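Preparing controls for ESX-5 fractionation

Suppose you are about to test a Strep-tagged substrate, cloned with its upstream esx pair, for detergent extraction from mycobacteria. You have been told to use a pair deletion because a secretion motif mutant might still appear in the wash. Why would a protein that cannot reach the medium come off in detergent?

The cause is unsettled: it may reach the surface without being released, or detergent may recover incompletely exported protein.

1. Delete the pair. For one ESX-5 substrate in Mycobacterium marinum, this empties supernatant and extract, whereas motif mutation empties only the supernatant.
2. Blot cells, supernatant and extract together, because your substrate's release and extractability must be judged separately.
3. Dilute the intact sample to match the deletion's cellular signal, since low expression can mimic a clean control. When only the intact extract gives a band, use the deletion as your negative.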